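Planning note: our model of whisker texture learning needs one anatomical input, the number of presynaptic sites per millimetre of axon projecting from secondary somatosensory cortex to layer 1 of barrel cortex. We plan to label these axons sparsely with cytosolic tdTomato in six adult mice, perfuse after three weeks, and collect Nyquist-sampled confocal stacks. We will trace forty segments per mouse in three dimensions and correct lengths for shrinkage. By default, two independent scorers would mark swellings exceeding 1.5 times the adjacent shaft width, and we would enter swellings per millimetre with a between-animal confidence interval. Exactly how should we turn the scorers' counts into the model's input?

Your model needs presynaptic sites, and your scorers will count swellings, so the conversion depends on how closely those correspond. The denominator looks sound, since three-dimensional tracing and shrinkage correction take care of length. Sparse labelling limits confusion between axons, and six mice give you a reasonable estimate of variation between animals.

The numerator is harder. Cortical axon shafts are often thinner than the confocal resolution limit, even with Nyquist sampling, so a 1.5-fold threshold on apparent width will miss small boutons. Some synapses also sit on stretches with little or no swelling. In the other direction, a swelling can hold a mitochondrion and no synapse, while another may carry two active zones. Reports differ on how much this matters, with some finding that swellings track synapses closely. You have no reason to expect these errors to cancel in this projection. Both scorers will share them, as will all six mice, so good agreement and a narrow interval could surround the wrong number. That might be tolerable in a comparison between groups, but your model takes the absolute value.

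Immunostaining for an active zone protein would help, but layer 1 is so dense with synapses that confocal overlap can assign a neighbour's punctum to your axon. Correlative volume electron microscopy settles the assignment directly. I would use it on a random subset of scored segments from at least three of the mice, choosing a compatible fixative before you perfuse. Reconstruct each segment along its whole length, including the shafts between swellings, and count every active zone.

Then divide the total active zones by the scorers' mean swelling count on those same segments. Multiply each mouse's swellings per corrected millimetre by this factor and average across mice, carrying both calibration uncertainty and between-animal variation into the interval. Enter that calibrated density, because the raw swelling count carries a real risk of systematic error that its confidence interval would not show.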